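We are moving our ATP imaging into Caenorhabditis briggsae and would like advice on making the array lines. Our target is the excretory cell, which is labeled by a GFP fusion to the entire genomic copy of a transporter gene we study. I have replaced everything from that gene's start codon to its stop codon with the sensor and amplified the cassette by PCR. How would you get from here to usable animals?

Your swap removed the transporter's introns, which may hold its excretory cell enhancers. In C. elegans, the glb-12 flanks need native introns for somatic gonad expression, and synthetic introns are no substitute.

Amplify all your gene's introns as short products from C. briggsae genomic DNA. Purify them and co-inject each at 2–6 ng/µL with a marker and 50 ng/µL of cassette. This is untested for your gene and species, so also make lines without fragments. Compare the excretory cell in both sets with your genomic reporter, and measure ATP only where it clearly expresses the sensor.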